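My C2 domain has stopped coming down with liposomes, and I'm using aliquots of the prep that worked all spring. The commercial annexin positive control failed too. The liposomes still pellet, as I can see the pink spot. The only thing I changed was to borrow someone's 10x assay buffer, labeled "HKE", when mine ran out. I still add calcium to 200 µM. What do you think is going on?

The E in "HKE" is probably EDTA or EGTA, alongside HEPES and a potassium salt. At a typical working concentration of 1 mM, either would soak up your 200 µM calcium, explaining why both calcium-dependent proteins failed together.

Ask the owner for the recipe, and remake your original buffer without chelator. To confirm, pellet the annexin in fresh buffer with 200 µM calcium, in HKE as before, and in HKE with calcium 200 µM above the chelator concentration (try 2 mM total if unknown). Check the pH, since chelation releases protons. Binding in the first and third tubes settles it.

Liposomes made in HKE will carry chelator over, so wash or remake those too. If fresh buffer doesn't rescue binding, replace the calcium stock, then make liposomes with fresh PS.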